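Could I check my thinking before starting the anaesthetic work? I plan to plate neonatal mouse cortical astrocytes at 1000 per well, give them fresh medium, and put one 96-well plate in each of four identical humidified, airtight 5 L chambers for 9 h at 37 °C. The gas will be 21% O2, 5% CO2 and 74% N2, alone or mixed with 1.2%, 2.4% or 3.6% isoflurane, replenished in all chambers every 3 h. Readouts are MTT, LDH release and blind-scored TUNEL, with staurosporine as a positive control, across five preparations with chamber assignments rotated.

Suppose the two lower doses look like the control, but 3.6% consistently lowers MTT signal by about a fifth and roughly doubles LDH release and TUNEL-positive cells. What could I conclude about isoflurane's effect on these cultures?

Your gas does one extra thing when you add 3.6% isoflurane: it dilutes oxygen to about 20.2% and CO2 to 4.8%. That shifts pH by roughly 0.02, and neither change could kill astrocytes. Fresh medium, humidification and flushing are shared with the control. Plastic and seals can absorb anaesthetic, but 5 L replenished every three hours is a large reservoir, and any loss would lower the dose.

The assay reagents deserve a look too. MTT reports reducing activity, which isoflurane could depress without killing cells, while any serum adds background LDH that matters at 1000 cells per well. However, equal background would shrink a fold increase, and metabolic slowing alone wouldn't double both enzyme leakage and DNA fragmentation. TUNEL washes can remove dying cells, which would also tend to understate injury.

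You could conclude that nine hours at a nominal 3.6% isoflurane causes modest, reproducible injury and cell death in these cultures, with none detected at 1.2% or 2.4%. The MTT fall needn't mean that exactly a fifth died, and TUNEL alone doesn't establish apoptosis. The finding applies to a prolonged exposure well above usual maintenance concentrations.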